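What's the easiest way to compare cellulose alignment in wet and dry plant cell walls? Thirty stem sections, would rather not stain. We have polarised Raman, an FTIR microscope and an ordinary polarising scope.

I'd use the polarising scope for all thirty, then check four or five by polarised Raman. Cellulose is birefringent, so you need no stain and each section takes minutes.

1. Use longitudinal sections of uniform thickness, around 10 to 20 µm, if you want the angle to the cell axis. Measure each one wet first and then dry, since drying is partly irreversible.

2. Mount in water and photograph landmarks so you can find the same five to ten walls again. Keep to one cell type, and fix the lamp, exposure and white balance.

3. Rotate between crossed polars and record the extinction angle relative to the cell axis. A full-wave plate tells you which of the two extinction directions follows the fibrils. Look for places where the cut has left a single wall, because the opposing helices of front and back walls average to a misleading axial direction.

4. For the degree of alignment, measure retardance with a Berek or Sénarmont compensator. Without one, brightness at 45° to extinction gives a rough comparison in thin sections.

5. Dry overnight over silica gel under a lightly weighted coverslip to limit curling, then remeasure. Compare paired changes, treating each plant as a replicate.

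Trust the angles more than the retardance, which also changes with shrinkage and with the loss of water between fibrils. Mounting the dried sections in immersion oil cuts scattering, but do it last.

Raman is the better main method if you need to separate those effects from real realignment, or resolve individual wall layers. Rotate the polarisation in 15° steps and follow the 1095 cm⁻¹ cellulose band, which is strongest along the fibrils. Use 785 nm if lignin fluoresces, and lower the power on dry sections, which burn easily.

I'd skip FTIR here, as water absorbs strongly and the resolution is too coarse for most single walls.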